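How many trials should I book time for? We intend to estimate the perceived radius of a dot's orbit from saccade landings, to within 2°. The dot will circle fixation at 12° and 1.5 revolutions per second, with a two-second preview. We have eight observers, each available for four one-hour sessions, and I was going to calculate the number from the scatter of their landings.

That calculation assumes that the response is centred on what you want to know. When a response is pushed beyond its own accurate range, it can be consistently wrong even though the observer follows the stimulus, and repetition only narrows the interval around the wrong value.

Attention can keep up with your dot, but at 113°/s saccades will cover only about 0.57 of the radius. You would obtain a very precise estimate near 7°. The cause of this undershoot is uncertain, and it can't be read as perceived radius.

Settle the speed before the schedule. Landings average 0.85 of the radius at about 20°/s, but that loses 1.8°, nearly your whole allowance. I'd require 0.90, which means about 9°/s, or 0.12 rev/s at 12°. The limit appears to be one of linear speed, so recalculate the rate for any other orbit.

Spend the first session on stationary dots and speeds bracketing that ceiling, with short saccades retained. Check each observer's gain, adjust the speed, and calculate your trial count from the scatter at the speed you finally adopt.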